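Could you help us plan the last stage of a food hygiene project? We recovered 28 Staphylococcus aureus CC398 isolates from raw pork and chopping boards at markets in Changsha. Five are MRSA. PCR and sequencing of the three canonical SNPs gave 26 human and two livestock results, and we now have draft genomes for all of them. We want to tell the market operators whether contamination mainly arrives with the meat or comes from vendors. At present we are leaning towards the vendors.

Those 26 results do not yet implicate the vendors. They only exclude the classic livestock lineage common in Europe and North America. China has its own animal-adapted CC398 clade, including pig MRSA, which gives the same SNP result as human strains. Bacteria arriving on carcasses could therefore produce just what you see.

1. Gather comparison genomes first, because everything depends on them. You need Chinese animal isolates, alongside regional farm worker and patient isolates and international references. Keep the methicillin-susceptible ones, which form most of the regional animal clade.
2. Build a core-genome tree with your isolates, masking recombination. Use the SNPs only to find the classic livestock branch, and do not label the remainder human.
3. Annotate all branches with host, SCCmec, resistance genes, scn, chp and sak.
4. Classify by well-supported placement. Your two livestock calls should join the classic branch, probably with tet(M). Isolates that have human alleles, group with Chinese animal genomes and lack a complete immune evasion cluster are regional livestock. Look for tet(L), aac(6')-aph(2''), erm(B) and sometimes fexA as support. Those grouping with human isolates, generally with immune evasion genes, are human-associated. Leave the rest unresolved.
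5. For a local screening panel, compare farm and hospital collections from the same period. Retain genes found in at least 70% of both isolates and sequence types in one setting and under 30% of both in the other. Farm MRSA in central China are overwhelmingly CC9, so such markers will largely describe that lineage.
6. Verify that hosts and gene content agree within each clade. No single gene settles it, and aac(6')-aph(2'') is common in hospital strains too.

The result gives you ancestry. To establish the route onto the boards, also swab incoming carcasses and vendors, who may themselves carry animal strains.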